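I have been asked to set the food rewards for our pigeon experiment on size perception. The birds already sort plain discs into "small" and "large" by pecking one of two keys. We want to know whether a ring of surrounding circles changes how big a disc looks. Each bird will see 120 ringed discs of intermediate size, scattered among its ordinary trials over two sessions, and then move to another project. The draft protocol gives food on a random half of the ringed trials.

Could this schedule change what I am measuring? Over thousands of trials with a surround, it could. An illusion pushes errors on scored trials to one side, so animals profit from learning to offset it, even when ambiguous trials pay randomly. I would then need a reward boundary that tracked each bird's estimated perceptual shift.

But these birds get only 120 probes, and no ringed trial is scored by physical size. They have little time and no incentive to compensate. I will keep the random rewards and compare the ringed and plain psychometric midpoints.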